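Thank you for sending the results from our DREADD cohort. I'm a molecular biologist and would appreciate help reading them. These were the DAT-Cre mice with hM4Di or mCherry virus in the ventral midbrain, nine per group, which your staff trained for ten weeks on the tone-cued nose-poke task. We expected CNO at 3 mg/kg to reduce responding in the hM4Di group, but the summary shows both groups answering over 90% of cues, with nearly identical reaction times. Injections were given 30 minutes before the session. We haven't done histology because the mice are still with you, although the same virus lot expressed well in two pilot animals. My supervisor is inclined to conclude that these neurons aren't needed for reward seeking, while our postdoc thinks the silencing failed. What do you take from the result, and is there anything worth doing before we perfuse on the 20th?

My best bet is that ten weeks of training has made the task insensitive to this manipulation. Well-practised cued responses can become much less dependent on dopamine, and hM4Di usually reduces firing only partially. The silencing could therefore have worked without changing performance. Your dose and timing are standard, and the pilots make a bad virus lot unlikely, but neither confirms inhibition in these mice. For now, the data don't establish either your supervisor's conclusion or your postdoc's.

I'd look at spontaneous movement first. It can fall under mild dopamine blockade while trained responses stay just as fast, and partial silencing may act similarly. If the chambers logged activity beams, we should compare breaks per minute in the existing sessions, especially away from the poke port. Otherwise, measure locomotion for an hour in an unfamiliar arena after CNO. Less movement than in the mCherry group would support functional inhibition, provided the groups move similarly without CNO.

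If time allows before the 20th, add a progressive ratio test, in which each reward costs more pokes until the mouse gives up. Allow two or three baseline sessions, then give every mouse CNO at 3 mg/kg and vehicle in counterbalanced order, 30 minutes beforehand and at least 48 hours apart. Keep feeding constant. This takes about a week. If only the hM4Di mice quit earlier on CNO, the manipulation works and the original task missed it. Willingness to work depends on dopamine, but this trained response can also survive a weak manipulation, so record activity alongside it.

If both tests are negative, poor expression, misplaced injections or a CNO problem become more likely, so use fresh, fully dissolved drug. I wouldn't simply raise the dose, since conversion to clozapine can affect controls too.

At perfusion, collect every brain and stain for mCherry and tyrosine hydroxylase, which marks dopamine neurons, scoring coverage separately in the VTA and substantia nigra on both sides. That shows expression only, so if you have access to slice recording, reserve two or three mice to check that CNO suppresses firing. In the next cohort, test during the first few training sessions, when responding should depend more on these neurons.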